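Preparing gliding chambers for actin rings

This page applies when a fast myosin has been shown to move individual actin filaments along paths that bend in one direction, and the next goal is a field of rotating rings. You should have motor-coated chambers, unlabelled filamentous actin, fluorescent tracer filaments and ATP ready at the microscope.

Aim for a moderate coverage of about 15 filaments/µm².

1. Start with 2.4 µM actin plus tracer. Heavier loading promises more collisions but delays and suppresses rings, apparently by trapping filaments in flow-aligned streams.
2. Let it bind and wash before introducing ATP, because leftover actin favours streaming.
3. Divide the tracer count by the area and the labelled fraction, since unseen filaments also crowd the surface.
4. Score after ten minutes, because early rings can dissolve.
5. Use less actin if streams persist and more if filaments circle alone, as the target is only approximate.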